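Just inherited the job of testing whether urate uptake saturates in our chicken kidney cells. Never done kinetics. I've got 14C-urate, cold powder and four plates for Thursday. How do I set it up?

Hold the labelled urate constant, add increasing cold urate, and see whether the initial uptake rate levels off. I'm assuming 24-well plates and triplicates.

1. On Thursday, dissolve cold urate at 10 mM in 30 mM NaOH. Dilute promptly into HEPES-buffered HBSS to give 10, 25, 50, 100, 200, 400, 700 and 1,000 µM total, including 10 µM tracer (roughly 0.5 µCi/mL). Match all to pH 7.4 and watch for precipitation.

2. For every well, rinse twice with warm buffer, add 250 µL at 37°C, and stop with three quick ice-cold washes. Stagger starts by 30 seconds, and rehearse beforehand.

3. Lyse in 250 µL of 0.1 M NaOH, save some for protein, then neutralise and count a measured portion. Count each dosing solution too.

4. Use plate one for 1, 2, 5 and 10 minutes at 10 and 1,000 µM. Count it first and choose the longest time that is linear for both.

5. Run the series on plate two, and with 1 mM probenecid on plate three to estimate background. Keep plate four for a repeat.

Convert counts to pmol/min/mg using each solution's own specific activity, subtract background, and fit the Michaelis-Menten equation. Raw counts falling as cold urate rises is the sign of saturation. If rates stay linear, report no saturation up to 1 mM. Confirm either result in two more cultures.

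If you later need higher concentrations, pH 10 buffer dissolves more urate. Your cells may not tolerate it, so use it only if they stay intact and brief tracer uptake matches that at pH 7.4, and report the constants as pH 10 values.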